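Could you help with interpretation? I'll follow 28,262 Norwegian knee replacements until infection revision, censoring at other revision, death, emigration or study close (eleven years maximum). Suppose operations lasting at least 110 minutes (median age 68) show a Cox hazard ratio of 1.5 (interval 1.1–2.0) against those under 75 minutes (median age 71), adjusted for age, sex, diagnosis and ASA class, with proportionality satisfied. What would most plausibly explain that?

The age gap first makes me wonder about death as a competing event, since more of the older, short-operation patients will die before they can be revised. However, your Cox model compares rates among people still alive and unrevised, so deaths do not in themselves inflate the ratio. They would have to selectively remove infection-prone patients from one group, beyond what age and ASA class capture. Infection revisions cluster in the first year or two, when only roughly a few percent will have died, so this could hardly produce 1.5.

Chance is possible but less persuasive, although your interval allows anything from a slight excess to a doubling. Longer surgery gives more time for wound contamination and tissue injury. It also marks obesity, previous knee surgery, intraoperative difficulty and less experienced teams, which your adjustments largely miss.

The most plausible explanation is that the longer operations really are followed by more infection revisions, probably through both harder cases and longer exposure, in proportions this model cannot separate.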